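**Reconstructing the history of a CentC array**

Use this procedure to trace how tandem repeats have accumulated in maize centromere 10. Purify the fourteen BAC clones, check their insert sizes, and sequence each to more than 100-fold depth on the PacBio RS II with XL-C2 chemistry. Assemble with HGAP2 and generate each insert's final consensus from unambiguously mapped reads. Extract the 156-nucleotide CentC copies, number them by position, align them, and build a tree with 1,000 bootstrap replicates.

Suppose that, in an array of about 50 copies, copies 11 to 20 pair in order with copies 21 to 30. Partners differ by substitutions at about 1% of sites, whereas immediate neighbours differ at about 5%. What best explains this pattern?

I start with the order of the pairing: 11 with 21, 12 with 22, and so on. If the array had grown one monomer at a time, immediate neighbours would usually be closest relatives. Here the closest relatives sit ten positions apart, ten times in succession, which suggests that already diverged monomers were copied together.

Could errors in the noisy PacBio reads have survived into the consensus? Partners differ at one or two bases per monomer, or about 16 across the block, while neighbours differ at about eight per monomer. Raw errors are mostly insertions and deletions and are largely random, so at more than 100-fold depth I would expect residual substitutions at roughly 0.01% or less. Even ten times that would be small beside 1%, and random errors would not create ordered pairs.

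I also wonder about misassembly, since unambiguous coverage can fall within repeats. However, the block is only 1.56 kb and the whole array about 7.8 kb. Many reads of several kilobases should cross both blocks, and the longest should span the array. The usual failure would collapse similar blocks into one, whereas a block accidentally assembled twice should give nearly identical copies. Neither explains this pattern well.

My reading is therefore a relatively recent tandem duplication of a ten-monomer block, about 1.56 kb long, creating a higher-order repeat. The 5% reflects mostly older divergence among the original monomers, and the 1% reflects divergence since duplication, roughly 0.5% along each copy. With a similar substitution rate throughout, the duplication is roughly a fifth as old as the divergence between neighbours. Unequal crossing over or repair-associated copying could have produced it, although the tree cannot distinguish those mechanisms.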